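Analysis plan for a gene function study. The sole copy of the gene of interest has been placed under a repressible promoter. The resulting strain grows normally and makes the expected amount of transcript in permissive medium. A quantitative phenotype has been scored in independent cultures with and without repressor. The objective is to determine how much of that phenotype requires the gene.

The untreated strain may already be partly defective despite those checks, in which case repression captures only part of the gene's role. We will therefore score wild type, the conditional strain and a native-promoter add-back together, in both media.

With W denoting wild type, U untreated and R repressed, U/W will be examined first. R/U will suffice only if the confidence interval for U/W excludes a meaningful departure from 1. Otherwise we will lead with R/W, adjusted for repressor effects on wild type, and require add-back rescue before assigning the baseline difference to the gene.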